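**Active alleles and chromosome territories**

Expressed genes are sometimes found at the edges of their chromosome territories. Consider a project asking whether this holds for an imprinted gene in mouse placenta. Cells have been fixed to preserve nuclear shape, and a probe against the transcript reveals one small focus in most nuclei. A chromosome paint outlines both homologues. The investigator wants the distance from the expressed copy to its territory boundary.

Confirm by sequential RNA–DNA FISH that the focus coincides with its gene before measuring anything about the allele. RNA can accumulate at a distance, where it could mimic a gene looping out of its territory. With an unsuitable transcript, well over half of single foci may be misplaced, however crisp they look.

1. Apply a biotinylated probe to undenatured cells and develop it with tyramide, whose deposit survives the later denaturation. Prepare an RNase control and, ideally, a control transcript known to remain at its locus.
2. Briefly repermeabilize, denature, and hybridize a locus-specific DNA probe of another colour. Record confocal stacks and select nuclei displaying both alleles.
3. Find the centre-to-centre separation of each focus from its nearest allele, d = √(Δx² + Δy² + Δz²), with all coordinates in micrometres.
4. Define proximity from the imaging resolution. Three z-steps of 0.28 µm suggest about 1 µm. Verify that the control transcript falls inside this distance.
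5. Present the distribution of separations and the fraction of foci at a locus. Tally nuclei with several foci separately. Foci at both loci suggest biallelic expression, while remote extras or beaded trails suggest released RNA.
6. When foci consistently adjoin a locus, let the RNA identify the active copy, and measure from its DNA signal to the territory boundary.
7. When many are remote, reject the marker, since even the nearest allele may not be the source. Try a validated transcript from a tightly linked gene whose imprinting is independently established. A paternally expressed neighbour tags the paternal region, leaving the other signal as presumably maternal.

Evidence for displacement is limited, so test each transcript in each tissue. Being noncoding does not itself predict failure. Fixed images do not demonstrate movement, and no inward or outward bias has been established that would permit a correction. Without a locus signal, report the RNA's location and state that allele position is undetermined.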